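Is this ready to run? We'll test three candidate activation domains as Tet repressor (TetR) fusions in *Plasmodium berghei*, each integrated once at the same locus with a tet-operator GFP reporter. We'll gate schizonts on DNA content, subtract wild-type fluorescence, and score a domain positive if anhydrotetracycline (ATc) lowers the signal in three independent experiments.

Variable plasmid copy number is the usual worry, but single integration disposes of it. What concerns me is that neither of your blanks keeps the supporting material in place. Any signal from that material then counts as specific. In luminescence assays for tagged proteins in delivery particles, for instance, untagged particles can give light that a buffer blank never reveals.

Your supporting material is DNA-bound TetR, which wild type lacks and ATc dislodges. All three domains could score positive, reproducibly, while doing nothing.

So add one line before starting. TetR without any domain can drive this kind of reporter in *P. berghei*, and you need a single-copy TetR-only line with identical locus, promoters and reporter. Check that its protein level is comparable. Score a domain positive only when its untreated fluorescence significantly exceeds that line's, and report ATc repression separately, as switch performance.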